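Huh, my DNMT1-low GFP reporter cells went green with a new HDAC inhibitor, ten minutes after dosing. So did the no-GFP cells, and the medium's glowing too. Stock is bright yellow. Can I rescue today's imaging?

Probably, yes, by washing it out. The compound is almost certainly fluorescent, given the yellow stock, glowing medium and green no-GFP cells. Ten minutes is also far too soon to make and mature GFP.

- Save a little dosed medium, then wash three times with warm medium and switch to compound-free, phenol red-free imaging medium. Leave the cells for 20 to 30 minutes and change it again to remove what has leaked out.
- Treat the dosed no-GFP cells and DMSO controls identically, and image everything at the same settings. When the dosed no-GFP cells match their DMSO control, you can trust the green channel again.
- If the glow persists, the compound is probably held in membranes or lysosomes. Check the saved medium and no-GFP cells in each channel. Yellow compounds often excite best in the violet or blue, so 488 nm excitation with a narrow emission band may help. Check for bleed into the Hoechst channel too.
- If you have a spectral confocal, unmix using dosed no-GFP cells and undosed GFP-positive cells as references. Simply subtracting the no-GFP signal is rougher, because uptake varies between cells.

Washing also ends the treatment, and acetylation reverses within hours for many HDAC inhibitors. If this is a time course, wash only the wells you need today, or re-dose straight afterwards and note the gap. Images already taken with compound present can't be scored as reactivation, but you've probably lost little, since real induction usually takes roughly 12 to 48 hours.

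For the next run, set up separate wells for each time point, wash just before reading, and include no-GFP cells at every dose. If the compound won't wash out, fix and stain with an anti-GFP antibody and a far-red secondary, after checking that channel is clear, or measure GFP by RT-qPCR or western blot. Ordinary flow cytometry in the GFP channel will suffer the same interference.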